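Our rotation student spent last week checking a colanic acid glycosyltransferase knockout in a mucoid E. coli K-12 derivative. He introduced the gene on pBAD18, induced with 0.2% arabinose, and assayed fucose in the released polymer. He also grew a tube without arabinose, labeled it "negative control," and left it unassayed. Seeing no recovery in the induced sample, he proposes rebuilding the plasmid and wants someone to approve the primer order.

Calling this clone defective may condemn a working plasmid. Leaky expression can restore colanic acid while full induction could suppress it, so the unassayed condition deserves attention first.

He should repeat without glucose, using knockout and parent with either clone or empty vector, both uninduced and induced. He should measure fucose per cell density at comparable growth phases and accept reproducible uninduced recovery as complementation. Poorer production or growth in the induced parent with the clone, versus vector, makes his negative inconclusive. Evidence for such suppression is limited, so both conditions matter.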